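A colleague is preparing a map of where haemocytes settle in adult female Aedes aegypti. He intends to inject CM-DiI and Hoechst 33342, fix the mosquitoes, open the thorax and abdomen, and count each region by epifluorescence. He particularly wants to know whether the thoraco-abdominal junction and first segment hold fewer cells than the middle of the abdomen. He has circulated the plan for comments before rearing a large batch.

A quickly drawn map could show a scarcity of anterior haemocytes that the dissection itself had created. In female Anopheles gambiae, opening the body can lower first-segment counts and make thoracic cells harder to distinguish, while leaving enough visible to seem normal. Torn flight muscle can take up CM-DiI, and its brightness is the chief suspect, ahead of cells being knocked away. In Aedes, he should expect the same risk and check for it.

Wherever it is easy, he should count the junction, first segment and any thoracic sites intact as a precaution. The Anopheles procedure gives him a starting point.

1. Deliver 0.15–0.20 µl of CM-DiI with 0.75 mM Hoechst 33342 in PBS through the thoracic anepisternal cleft. The best estimate for CM-DiI is 75 µM, from a roughly 1 mM stock.
2. Incubate the living mosquito for 20 minutes at 27°C, anaesthetise it on ice and inject 16% formaldehyde.
3. Take off the head, legs and wings, and view the unopened body from above at 200–400×.
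4. Count cells bearing both labels, confirming that the Anopheles size range of 9–18 µm suits his species.

Dark cuticle and scales could hide cells, so he should inspect visibility at each site and use a consistent preparation for that site.

If intact counting proves costly, or he needs dissected counts near the thorax, he should first count about 15 intact mosquitoes. He should then dissect and recount those same animals, watching for muscle that has newly taken up stain. Dissection is acceptable where the counts hold. Segments two to seven can be dissected as usual, with the same paired check before the large batch, and either preparation should suit segment eight.

My recommendation is to count the anterior sites before cutting unless that check clears dissection.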